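**Before raising a dose**

Does a stronger treatment just do more of the same? In cultured liver flukes, hydroxyurea is used to pause cell division. After prolonged high doses, division stays low despite washout, possibly because the cells are dead. Genuine stem-cell genes then fail a rebound test. Pushing an exposure can change what an assay measures.

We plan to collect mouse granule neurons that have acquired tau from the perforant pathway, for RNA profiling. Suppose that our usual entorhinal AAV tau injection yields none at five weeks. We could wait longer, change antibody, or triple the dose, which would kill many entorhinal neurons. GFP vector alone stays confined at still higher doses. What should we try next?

Tripling buys signal at the price of injury, which can imitate the intended effect. Like the flukes' dividing cells, the axons would no longer be intact. They would probably spill vector, and we could profile transduced neurons as protein recipients.

That would be a leading explanation for any new positives. The GFP result offers no defence, because degeneration can bring GFP downstream too.

1. Pilot both doses, counting entorhinal survivors and checking lateral pathway terminals by zinc staining.
2. Compare GFP alone with GFP plus toxic tau, at equal total particles.
3. If GFP appears downstream only with degeneration, do not collect those cells as recipients.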